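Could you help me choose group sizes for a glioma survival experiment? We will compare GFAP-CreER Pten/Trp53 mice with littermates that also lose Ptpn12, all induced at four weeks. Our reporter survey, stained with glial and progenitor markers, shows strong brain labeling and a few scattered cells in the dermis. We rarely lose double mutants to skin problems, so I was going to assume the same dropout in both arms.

Check those dermal cells before assuming equal dropout. GFAP-CreER can reach rare skin endothelial cells, which form no lesions after Pten/Trp53 loss but can give almost every triple mutant angiosarcoma. Your markers cannot identify them. Co-stain induced reporter skin for CD31, locate vessels first, and score reporter in about 3,000 endothelial cells per site across several mice. Finding none puts labeling below roughly 0.1%. Evidence comes from one line, so your count matters. If cells are labeled, pilot the cross first, because extra mice won't rescue an arm euthanized before gliomas form.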